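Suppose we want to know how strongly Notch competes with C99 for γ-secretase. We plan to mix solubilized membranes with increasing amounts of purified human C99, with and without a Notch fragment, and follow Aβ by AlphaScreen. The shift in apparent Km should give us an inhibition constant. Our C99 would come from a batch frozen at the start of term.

Look at where that constant comes from. For simple competition, apparent Km equals Km × (1 + [Notch]/Ki), so errors at the low end of either curve feed into Ki.

Now, frozen C99 has been reported to fail at just that end in at least one assay of this design. Replicates scatter and signals stop tracking dilution, especially after more than a week at −80°C, although activity at saturation remains high. You could have a strong top signal and beautiful synthetic standards and still miscalculate the effect of Notch.

So use C99 the moment it is purified. If the freezer is your only option, first run the lowest concentration in triplicate with inhibitor blanks. Read three twofold dilutions in the linear range, matching the C99 in the standards to each. Demand agreement among replicates and, within their error, among dilution-corrected values. Passing earns provisional use, with one comparison against fresh material before you publish constants.

For our experiment, we will make new C99 and run both curves together that day.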